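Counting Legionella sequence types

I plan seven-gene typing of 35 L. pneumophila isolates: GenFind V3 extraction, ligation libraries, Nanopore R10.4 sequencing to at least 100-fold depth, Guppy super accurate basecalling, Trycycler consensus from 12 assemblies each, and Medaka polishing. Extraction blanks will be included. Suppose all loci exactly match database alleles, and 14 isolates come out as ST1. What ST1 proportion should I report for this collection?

Sequence-based typing assigns an allele number to each of seven loci (flaA, pilE, asd, mip, mompS, proA and neuA), and the combination defines the sequence type. A single wrong base can change an allele, so it is reasonable to ask whether Nanopore errors could survive without short-read correction.

With R10.4 reads at 100-fold depth, consensus assembly and polishing, roughly a handful to a few dozen errors might remain in a 3.4 Mb genome. The typing regions total only about 3 kb, so few isolates, if any, would have an error there. Such an error would also usually create an unrecognised allele. To alter your count unnoticed, it would have to turn one known allele precisely into another and move an isolate into or out of ST1. With all 245 loci matching exactly, that is very unlikely, and short reads are unnecessary for this purpose.

Report ST1 as 14 of 35 isolates, or 40% of the collection.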